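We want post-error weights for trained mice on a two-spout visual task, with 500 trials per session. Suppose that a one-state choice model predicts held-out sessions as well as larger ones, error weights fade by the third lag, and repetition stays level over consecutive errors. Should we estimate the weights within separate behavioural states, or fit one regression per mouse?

A single regression raises the question of whether unlike things are being added together. In biofilm assays, dissolving a heavy surface ring along with the bottom film can mask a change confined to the bottom. In mice, disengaged runs to one side can similarly mask switching after errors, or even turn it into apparent repetition.

For that, there must be a distinct state contributing those errors. It would be expected to improve the larger models' predictions, leave positive weights lingering across lags, or make repetition climb as errors accumulate. You have none of these, so splitting is unnecessary. Fit one regression per mouse, with session bias, stimulus terms and about seven lags of wins and errors, and report intervals across animals.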